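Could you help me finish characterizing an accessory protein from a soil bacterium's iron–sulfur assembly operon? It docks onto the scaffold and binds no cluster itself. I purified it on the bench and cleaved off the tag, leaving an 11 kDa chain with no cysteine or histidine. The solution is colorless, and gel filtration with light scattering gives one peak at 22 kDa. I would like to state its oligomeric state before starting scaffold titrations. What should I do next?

The standard approach is to read the oligomeric state from the purified protein's mass, and its weakness is that mass does not reveal what joins the chains. That matters when subunits share a cysteine site for a cluster, because zinc or another stray ion can fill the vacancy and create a colorless dimer. Your chain has no cysteines and no cluster site, and it also lacks histidines that might catch nickel. Go ahead and call it a homodimer. You have no reason to add an overnight metal extraction, and no ligands to mutate.

I would finish the job this way:

1. Confirm the chain mass by denaturing mass spectrometry, which also verifies tag removal.

2. Repeat the light scattering run in your titration buffer at three concentrations spanning the range you intend to use.

3. Divide each solution mass by 11 kDa. Values staying near two indicate a stable dimer, while a decline on dilution suggests dissociation.

Then begin the titrations, stating clearly whether your concentrations refer to chains or dimers.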